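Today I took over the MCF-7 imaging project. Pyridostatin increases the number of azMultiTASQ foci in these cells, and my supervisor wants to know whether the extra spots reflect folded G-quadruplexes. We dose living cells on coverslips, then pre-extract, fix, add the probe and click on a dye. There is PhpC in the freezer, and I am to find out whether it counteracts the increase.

What would success look like? My instinct says fewer spots with both compounds than with pyridostatin. But that assumes PhpC adds none, and under this protocol it can multiply cytoplasmic foci several times and nudge nuclear ones upward. Nobody knows why, and the evidence is slim, so I must measure it here. Success really means a smaller climb from the PhpC starting point.

So I need four coverslips per run: vehicle (V), pyridostatin (L), PhpC (P) and the pair (PL). I'll give 20 µM PhpC an hour's head start, add 2 µM pyridostatin and wait four hours. After fixation, the probe goes on at 20 µM for an hour. I'll score nucleus and cytoplasm separately at fixed thresholds, leaving out nucleoli.

Each run's means give me P/V, L/V and R = (PL/P)/(L/V). I'm looking for a clear pyridostatin response and a log R below zero when tested over independent runs. Then I'll make sure the absolute gain shrank too, meaning PL − P is below L − V, and that merged spots haven't capped the count.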